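A memory researcher might naturally assume that four attracting points, one per quadrant, explain how recalled dot positions drift across a picture. The fit will oblige with four locations, even when the real regions are more numerous and lie elsewhere.

An MRI analyst might assume that only brain tissue carries the blood-flow label. Some enters nearby fluid, however, and the calculation overstates grey matter perfusion to account for it. Neither fit can question its own structure, so each bends its estimates instead.

**Exercise.**

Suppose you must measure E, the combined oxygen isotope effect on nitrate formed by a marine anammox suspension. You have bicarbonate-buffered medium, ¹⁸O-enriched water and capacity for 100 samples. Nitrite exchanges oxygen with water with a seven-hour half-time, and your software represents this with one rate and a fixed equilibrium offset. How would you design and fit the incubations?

**Solution.** That representation of exchange is as unquestioned as the four points or the silent fluid. Anything it leaves out probably ends up in E, more strongly as the water gets heavier, so a precise value could partly reflect your choice of label. Here, though, the missing ingredient is unconfirmed, so the design must reveal bias without knowing its source.

Under rapid exchange, E can drift along with the individual isotope effects, and a joint fit to two extremes blends the drift in. Use unlabelled, +25, +55 and +110‰ water in triplicate. Fit each bottle, plot all parameters against water δ¹⁸O, and combine them only if they show no trend.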